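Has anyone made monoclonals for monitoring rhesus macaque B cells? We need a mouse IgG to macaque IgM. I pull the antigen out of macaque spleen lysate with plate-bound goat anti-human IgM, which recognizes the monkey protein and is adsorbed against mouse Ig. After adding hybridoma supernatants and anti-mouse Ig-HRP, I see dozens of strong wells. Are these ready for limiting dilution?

Not yet. That coat may recognize mouse IgM too, whatever the adsorption label says, making any IgM-producing hybridoma look specific. Run duplicate plates using protein G-HRP, which leaves IgM undetected, and coat them with the F(ab')2 form of your capture reagent so that protein G has no goat Fc to bind. Prioritize cultures that both detectors find only when lysate is present, and isotype the others to recover faint IgGs. I am extrapolating from limited experience with human antigen, so check whether unrelated mouse IgM sticks to your lysate-free coat.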